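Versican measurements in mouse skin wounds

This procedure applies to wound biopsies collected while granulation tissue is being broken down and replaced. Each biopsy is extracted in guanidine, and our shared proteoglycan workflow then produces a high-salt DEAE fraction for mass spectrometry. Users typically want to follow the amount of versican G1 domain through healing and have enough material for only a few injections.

1. Measure total extractable G1 in an aliquot saved before DEAE. Cleaved G1 without glycosaminoglycans elutes early, and this loss can outweigh the modest enrichment, leaving weaker signals in the high-salt fraction.
2. Report G1 and the C-terminal G3 domain separately, because G3 may rise after fractionation and conceal falling G1 in a protein total.
3. Compare extract and fraction at equal peptide loading in a pilot, since the evidence comes from limited work on aorta. Expect a gain only if the column recovers a larger share of G1 than of total protein.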